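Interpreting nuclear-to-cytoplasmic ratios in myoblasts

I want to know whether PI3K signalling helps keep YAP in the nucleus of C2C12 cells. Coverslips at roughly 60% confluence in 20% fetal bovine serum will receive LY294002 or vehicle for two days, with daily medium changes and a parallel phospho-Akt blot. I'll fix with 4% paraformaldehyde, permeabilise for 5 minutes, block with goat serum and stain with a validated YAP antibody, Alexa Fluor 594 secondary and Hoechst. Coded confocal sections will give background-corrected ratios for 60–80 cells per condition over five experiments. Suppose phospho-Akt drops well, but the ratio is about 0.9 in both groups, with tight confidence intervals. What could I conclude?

The number I would look at first is the vehicle ratio. This assay detects loss of nuclear YAP well in sparse, spread cells, where YAP starts out clearly enriched in the nucleus. Proliferating C2C12 cells at low density should behave that way, so a control value of 0.9 suggests that yours would already have lost that enrichment.

Your schedule explains why. C2C12 cells in 20% serum double roughly every 12 to 18 hours, and at 60% confluence they have less than one doubling of free space. Two days with fresh medium allows roughly three doublings, so the controls will be packed well before fixation and may be starting to differentiate. Crowding activates Hippo signalling and reduces spreading, both of which move YAP into the cytoplasm. That could remove most of the range in which you hoped to see a drug effect.

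The two groups may also end up at different densities, because LY294002 slows proliferation. Less crowded treated cells would tend to retain more nuclear YAP, offsetting any exit caused by PI3K inhibition. Density can change this ratio severalfold, which is enough to hide a real effect. The phospho-Akt blot shows that the drug worked, and tight intervals show precision, but neither shows that YAP was free to respond.

You could conclude only that LY294002 produced no net change in these probably confluent cultures, which leaves open whether PI3K helps keep YAP nuclear. Check the Hoechst images for nuclei per area, then repeat with cells seeded sparsely enough to remain below about 50% confluence at fixation. Treat for roughly 2 to 6 hours so that densities stay matched, and include sparse and dense untreated coverslips to establish the range. If vehicle cells then show clear nuclear enrichment and the drug still leaves it unchanged, you will have a meaningful negative result.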